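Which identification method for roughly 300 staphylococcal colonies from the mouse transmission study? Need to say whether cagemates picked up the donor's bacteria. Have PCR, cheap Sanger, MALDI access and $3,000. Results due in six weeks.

I'd use MALDI for species, then spend most of the money on strain typing, because cagemates may already carry the same species. Skip MLST, since resident S. aureus can share the donor's sequence type.

1. In weeks one and two, freeze and run all 300, using formic acid overlay. Include donor isolates and any baseline isolates.
2. By week three, type several colonies per mouse that match the donor's species, since one or two can miss a minority strain. Use spa PCR and Sanger for S. aureus. A different type points to another strain, while a match is only supportive. For other species, go straight to genomes, since spa won't apply.
3. Reserve about $1,500 for outsourced genomes of 15 to 20 donor, recipient and baseline isolates, submitted by the end of week three. Near-identical genomes, with the strain absent at baseline, strongly support transmission.

If the donor strain has a unique marker, screening by PCR is quicker. Use tuf sequencing for MALDI failures, as 16S separates staphylococci poorly.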